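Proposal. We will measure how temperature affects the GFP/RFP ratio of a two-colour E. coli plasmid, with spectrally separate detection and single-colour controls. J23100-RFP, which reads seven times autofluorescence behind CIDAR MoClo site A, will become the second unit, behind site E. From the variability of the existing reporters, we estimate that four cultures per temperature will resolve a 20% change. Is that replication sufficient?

Review. Bleed-through would be the usual objection, but your optics and controls cover it.

Your estimate, however, borrows its precision from a promoter with a different upstream junction. Minimal promoters don't necessarily carry their strength with them, probably because polymerase also senses the adjoining DNA. For J23100, replacing the four bases of A with those of E means about a twelvefold loss. RFP would sit near 1.5 times autofluorescence, giving a noisy denominator, and four cultures could miss a real effect.

Restore the signal before choosing a sample size. Keep RFP behind A if GFP measures well in the second position. Failing that, put 36 random bases between E and J23100, and screen about 190 clones by cytometry for the original RFP level. A spacer merely designed to be neutral is an unreliable shortcut. Retest and sequence the best matches, then calculate replication from a pilot with the final plasmid.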